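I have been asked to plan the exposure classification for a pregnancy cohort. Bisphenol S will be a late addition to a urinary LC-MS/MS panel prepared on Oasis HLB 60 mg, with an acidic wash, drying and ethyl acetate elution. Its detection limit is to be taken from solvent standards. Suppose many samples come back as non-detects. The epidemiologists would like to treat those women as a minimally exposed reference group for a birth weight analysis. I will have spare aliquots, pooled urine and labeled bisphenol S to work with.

First I need to measure how much bisphenol S survives extraction, on HLB and on Bond Elut Plexa 30 mg side by side. With this type of urine protocol, HLB recovers it much worse. A detection limit from solvent standards ignores that loss, so women with appreciable exposure could land in the reference group. Good controls for the other analytes would be no comfort, as most compounds extract well on both.

Before choosing a spike level, I'll compare labeled bisphenol S added to finished urine extract with the same concentration in solvent. That measures ion suppression, a separate way to lose a peak.

Then I'll set up eight cartridges of each kind. One takes a reagent blank, one takes plain pool, three take pool spiked beforehand, and three take pool whose eluate I'll spike before evaporation. Using the labeled compound keeps any native bisphenol S out of the calculation. The rest of the panel goes in too, because a switch can do harm. Plexa loses most 5-hydroxy-imidacloprid, for instance, while HLB recovers all of it.

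Plexa gets 1 mL of 1% formic acid in 5% methanol, drying, and 1 mL of ethyl acetate. HLB has double the bed, so it gets 2 mL of each. My percent recovery is 100 times the mean area for spiked urine over the mean area for spiked eluate.

Should neither cartridge serve the panel, I'll analyze the load effluent, the wash and a follow-up methanol elution. Finding analyte in the first two means poor retention. Finding it in the methanol makes a different eluent worth trying.

I won't define a reference group from HLB non-detects. I'll request bisphenol S measurements on Plexa, using the spare aliquots if necessary, and classify the women against a detection limit established in urine.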